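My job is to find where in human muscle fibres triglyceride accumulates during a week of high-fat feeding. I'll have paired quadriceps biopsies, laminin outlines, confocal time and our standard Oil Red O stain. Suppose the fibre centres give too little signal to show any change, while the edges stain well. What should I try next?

I'd be treating a quiet region as informative without knowing whether my probe can report from it. When objects are lost in background, turning up the gain brightens both, and extra samples repeat the omission.

Here the lost objects may be central droplets, while membrane lipid may be brightening the edges. I could mistake general accumulation for peripheral storage.

Oil Red O skews apparent triglyceride towards the fibre boundary, and can miss central losses that BODIPY 493/503 detects. Whether it also misses dietary gains needs checking. So I'll change dye next: spare fixed sections, both biopsies on one slide, BODIPY for 20 minutes in the dark, and imaging within a day. I'll measure stained area and droplet density in each region, and won't call the centres unchanged on Oil Red O alone.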